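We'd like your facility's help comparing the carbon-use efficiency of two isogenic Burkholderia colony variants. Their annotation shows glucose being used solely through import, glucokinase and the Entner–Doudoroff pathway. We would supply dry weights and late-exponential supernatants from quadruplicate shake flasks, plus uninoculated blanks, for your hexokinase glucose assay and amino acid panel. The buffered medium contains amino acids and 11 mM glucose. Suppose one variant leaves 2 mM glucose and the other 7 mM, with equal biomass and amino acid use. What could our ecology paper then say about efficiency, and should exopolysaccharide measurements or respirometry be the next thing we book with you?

Starting from 11 mM, one variant has removed 9 mM glucose and the other 4 mM. With equal biomass, that looks like a 2.25-fold difference in yield on glucose, and a smaller one in overall efficiency once amino acid carbon is included. The extra 5 mM glucose is 30 mM carbon that must be somewhere.

What could produce exactly those numbers? Extra respiration or polysaccharide could. Differential amino acid feeding is excluded by the panel, and the blanks cover abiotic loss. But the hexokinase assay only tells me that glucose has stopped being glucose. Many Burkholderia oxidize it in the periplasm to gluconate and then 2-ketogluconate, which can accumulate outside and are invisible to that assay. A variant converting an extra 5 mM this way would look wasteful while taking up just as much carbon as its partner.

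The annotation argues against this only weakly, since the relevant dehydrogenases can be missed or given generic names, and isogenic variants can regulate them differently. The buffer could hide the acidification that would otherwise give it away. Late exponential phase is also a plausible time for the acids to be abundant, before the cells reclaim them.

Had residual glucose been equal, I would have the same difficulty, because one variant might have consumed what the other merely oxidized. So disappearance alone cannot establish efficiency in either direction. Polysaccharide measurements would miss these acids, and oxygen-based respirometry could reinforce the mistake, since periplasmic oxidation consumes oxygen without releasing carbon dioxide.

For now, the paper could say only that the variants reach equal biomass with different glucose depletion. Before booking either follow-up, I would measure gluconate and 2-ketogluconate in the same supernatants and blanks. If they explain most of the gap, report a difference in glucose oxidation with similar efficiency on carbon actually consumed, and book neither. If they are absent or explain only part, subtract them, report the remaining difference as apparent biomass yield, and book exopolysaccharide measurements next, given the differing colony forms.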